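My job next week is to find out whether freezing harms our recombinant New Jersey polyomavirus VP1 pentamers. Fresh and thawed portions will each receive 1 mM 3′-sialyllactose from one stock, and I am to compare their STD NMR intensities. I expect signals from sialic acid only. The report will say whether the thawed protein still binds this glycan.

Does the missing galactose signal matter to me? It would if I were claiming that sialic acid suffices, since this protein doesn't detectably bind the methyl glycoside at 2 mM and buries the silent galactose too. That claim would call for the glycoside and a linkage isomer.

But both my tubes get the whole trisaccharide, and my conclusion concerns that same molecule. Its sialic acid signals are a valid readout of its binding. I'll match protein concentration, temperature and saturation time, and compare those intensities as planned.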